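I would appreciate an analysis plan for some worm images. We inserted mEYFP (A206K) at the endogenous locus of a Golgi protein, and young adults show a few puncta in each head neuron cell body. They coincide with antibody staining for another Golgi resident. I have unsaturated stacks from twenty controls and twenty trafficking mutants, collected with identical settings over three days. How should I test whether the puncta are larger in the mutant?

You can go straight to measuring them. Somatic puncta in worm neurons deserve suspicion when the label is mNeonGreen, which can assemble into largely immobile foci by itself, even at single copy. That situation calls for a tag-only strain and a second fluorophore. Your label is already mEYFP with A206K, the one I would switch to because it stays diffuse. Its expression is native and an independent marker agrees, so there is no reason to rebuild anything.

Hide the genotypes, select the same neurons in every animal and subtract local background. Segment puncta in three dimensions using a single rule, such as half of each punctum's peak intensity, so that brighter objects are not automatically scored as larger. Record volume, integrated intensity and number per cell. For objects near the resolution limit, remember that apparent size mostly reflects the optics.

Take the median volume for each worm and compare genotypes with imaging day as a blocking factor. Plot every animal, and give the size difference with a confidence interval.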